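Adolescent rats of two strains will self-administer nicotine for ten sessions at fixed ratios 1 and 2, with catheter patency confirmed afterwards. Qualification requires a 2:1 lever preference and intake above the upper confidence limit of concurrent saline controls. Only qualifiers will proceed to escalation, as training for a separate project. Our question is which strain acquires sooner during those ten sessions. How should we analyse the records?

Comments: Catheter failure could mimic poor learning, but the patency test covers it. The early cutoff also resembles those that mistake slowness for inability. Rats with substantial intake may discriminate only during escalation, so dropping them can inflate a strain difference in eventual acquisition. That error, however, requires a claim about eventual capacity. You are asking about speed, for which a delay is the very thing to be measured. The early classification is appropriate.

1. From session three, score both criteria over rolling three-session windows.
2. Exclude catheter failures, and record each remaining rat's first qualifying session.
3. Compare time to acquisition between strains, censoring nonqualifiers at session ten.
4. Advance the qualifiers as planned.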